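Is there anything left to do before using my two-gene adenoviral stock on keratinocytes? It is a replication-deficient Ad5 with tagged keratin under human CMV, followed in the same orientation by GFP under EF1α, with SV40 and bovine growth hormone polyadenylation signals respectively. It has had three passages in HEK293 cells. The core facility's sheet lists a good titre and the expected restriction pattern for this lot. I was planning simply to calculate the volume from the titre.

Go ahead as planned. The upstream gene in this layout is at risk when related promoters flank it, since even human and simian CMV can recombine during virus growth. Your second promoter is EF1α, which is unrelated to CMV, and your polyadenylation signals also differ, so that route to deletion is absent. The facility's digest supplies the routine confirmation that any new construct needs. Multiply cell number by the desired infectious units per cell, then divide by the titre to get your volume.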